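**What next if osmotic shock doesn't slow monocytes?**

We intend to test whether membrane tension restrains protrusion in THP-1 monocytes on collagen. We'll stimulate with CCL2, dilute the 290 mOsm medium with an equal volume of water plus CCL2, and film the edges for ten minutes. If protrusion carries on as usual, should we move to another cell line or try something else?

**Best answer**

First ask whether the intervention reached its target. Cells counteract many changes in their surroundings, so an unchanged behaviour can mean that the disturbance was cancelled on the way. Your dilution might leave tension where it was, and you'd abandon a usable line.

I can't say that THP-1 cells do this, and reports conflict. But stimulated HL-60 cells can take a halving to 140 mOsm without detectably changing tether force or polarity, for reasons still unclear. At 70 mOsm, force climbs and polarity goes.

Check for such a threshold in yours. Try two and three volumes of water alongside the original one, keeping CCL2 steady. Compare each cell's tether force before and five minutes afterward, then film at the weakest shock that reliably increases it.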